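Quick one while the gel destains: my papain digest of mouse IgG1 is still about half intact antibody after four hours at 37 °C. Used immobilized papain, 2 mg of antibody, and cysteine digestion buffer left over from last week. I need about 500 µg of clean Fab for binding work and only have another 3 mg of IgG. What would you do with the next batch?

I'd switch to immobilized ficin with fresh cysteine. Last week's cysteine has probably oxidized, leaving the papain underactivated, but mouse IgG1 is also fairly papain resistant.

1. Desalt the IgG into 0.1 M citrate, pH 6.0, with 5 mM EDTA. Add freshly dissolved cysteine to 25 mM, check the pH and equilibrate the resin in the same buffer. Much lower cysteine favors F(ab')2.

2. Pilot 100 µg at 37 °C with the resin kept suspended, sampling at 2, 4 and 6 hours. Quench gel samples with excess iodoacetamide before heating and run them nonreduced, looking for Fab near 45 to 50 kDa.

3. Digest 2 mg at the best time, keeping the resin ratio constant. The theoretical yield is about 1.3 mg, so 500 µg is realistic.

4. Remove Fc and IgG on Protein A in high-salt binding buffer at pH 8.5 to 9, since mouse IgG1 otherwise binds weakly. Finish with size exclusion, because residual bivalent material distorts binding measurements.

If you only have papain, pilot it with fresh 20 mM cysteine and 10 mM EDTA at pH 7, sampling at 4 hours, 8 hours and overnight.

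Keep today's digest, too. It could already hold around 600 µg of Fab before purification, and redigesting it in fresh buffer might spare your remaining IgG altogether.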